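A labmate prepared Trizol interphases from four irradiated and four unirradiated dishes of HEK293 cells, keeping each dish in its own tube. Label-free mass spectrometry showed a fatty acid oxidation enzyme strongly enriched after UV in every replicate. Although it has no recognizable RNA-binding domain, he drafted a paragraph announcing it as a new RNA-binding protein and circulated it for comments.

Comparing separate extractions is customary, but UV also increases the free protein recovered at the interphase. His control therefore understates background, and every replicate repeats the bias. For now, the enzyme is a "UV-enriched candidate."

He should label cells by SILAC, irradiate one population, and mix equal amounts before extraction so that both share the same carryover. He should then immunoblot equal aliquots of purified complexes with and without RNase, claiming binding only if RNase strengthens the band at the enzyme's normal mass. An unchanged band leaves binding unproven.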